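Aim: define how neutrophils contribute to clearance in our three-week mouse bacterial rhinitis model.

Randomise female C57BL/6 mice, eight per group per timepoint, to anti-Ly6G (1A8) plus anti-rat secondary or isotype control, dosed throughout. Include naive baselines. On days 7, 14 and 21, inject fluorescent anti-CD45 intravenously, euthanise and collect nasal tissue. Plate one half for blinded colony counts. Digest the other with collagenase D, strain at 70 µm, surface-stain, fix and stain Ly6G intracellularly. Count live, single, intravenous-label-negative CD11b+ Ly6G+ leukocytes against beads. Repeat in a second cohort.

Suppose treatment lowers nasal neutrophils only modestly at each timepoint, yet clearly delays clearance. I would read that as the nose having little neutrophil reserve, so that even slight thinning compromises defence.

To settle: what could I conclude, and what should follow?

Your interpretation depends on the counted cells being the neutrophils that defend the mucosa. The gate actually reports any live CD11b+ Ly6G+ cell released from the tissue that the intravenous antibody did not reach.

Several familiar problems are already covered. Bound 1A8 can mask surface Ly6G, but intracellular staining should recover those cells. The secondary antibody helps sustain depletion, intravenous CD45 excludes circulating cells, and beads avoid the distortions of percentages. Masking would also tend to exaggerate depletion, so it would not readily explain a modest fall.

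Could the total be accurate and still conceal which neutrophils were lost? It could if the gate pools populations that respond differently. Their identity rests on limited experimental evidence rather than deduction. Nasal neutrophils come in Siglec-F+ and Siglec-F− forms, and prolonged anti-Ly6G plus secondary can nearly remove the Siglec-F+ cells while sparing many of the others. Findings are mixed, so this is a risk to test in your model.

None of your controls would expose it. Isotype and naive mice pass through the same pooled gate, beads only quantify that pool, and both subsets are Ly6G+ and mostly escape the intravenous label. A second cohort would repeat the same average. Blood would not help either, because the Siglec-F+ cells are almost entirely extravascular.

Do not infer little reserve yet. Add Siglec-F to the surface stain, with a fluorescence-minus-one control, and calculate depletion separately for each subset on days 7, 14 and 21. If mainly Siglec-F+ cells disappear, the delay implicates them, and you cannot attribute it to slight general thinning.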